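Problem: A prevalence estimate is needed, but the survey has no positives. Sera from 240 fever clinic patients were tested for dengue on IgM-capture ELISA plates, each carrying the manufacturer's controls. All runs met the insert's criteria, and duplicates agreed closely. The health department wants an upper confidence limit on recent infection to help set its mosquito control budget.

Action: Postpone the calculation. The usual 95% upper limit, about 3/n, assumes that cases would have been detected. Ignoring false positives, apparent prevalence = true prevalence × sensitivity, so a dead assay returns zero in any clinic.

Possible cause: Some kits supply biotinylated IgM as their positive and cutoff controls. It produces color without antigen or detection antibody, so failure of either goes unnoticed. Duplicates agree just as well on a failed plate.

1. Mark the negatives as unverified.
2. Obtain independently confirmed dengue IgM serum, ideally weak but consistently positive, and a negative serum.
3. Retest the survey samples with both on every plate. This is the deciding step: reject any run in which the known positive does not read positive, whatever the kit controls show.
4. If it fails, notify the manufacturer and move the samples to a verified lot, another validated assay or a reference laboratory.
5. Calculate the limit from accepted runs only, noting that patients sampled before IgM appeared will still be missed.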